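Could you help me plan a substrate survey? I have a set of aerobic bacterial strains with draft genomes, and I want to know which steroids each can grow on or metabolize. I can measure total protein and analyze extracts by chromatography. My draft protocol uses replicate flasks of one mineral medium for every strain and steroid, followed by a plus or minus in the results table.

Test each strain–steroid pair with no carrier, with methyl-β-cyclodextrin and with tyloxapol before giving it a minus. With one medium, unsuitable delivery looks exactly like missing enzymes. Some pairs need one particular carrier, some accept either, and some need neither. You cannot work this out from water solubility or from the strain's growth on a different steroid.

First, find carrier levels that each strain tolerates on a substrate it already uses. Reasonable starting points are 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol, with 0.5–1 mM steroid in the survey itself.

Second, set up the three conditions in mineral medium. If shaker space is short, begin with one and take every negative through the other two. Include steroids whose dedicated gene clusters seem absent, since genomes can underpredict substrate range.

Third, pair each condition with an inoculated control lacking steroid and an uninoculated control containing it. Calculate net growth as protein with steroid minus protein without it. Extract whole cultures, and calculate the fraction removed as 1 − (steroid in culture ÷ steroid in uninoculated control). Inspect the chromatograms for metabolites.

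Fourth, retest the remaining negatives with an additional organic substrate that the strain grows on, again under all three conditions. Some strains remove a steroid only when fed something else, and they may need a carrier as well.

Finally, write the conditions beside each result. Separate growth on steroid alone, complete removal without demonstrated growth on it, and transformation to accumulating metabolites. Sole-carbon use requires net growth and removal together without extra substrate. One reproducibly positive condition suffices. Describe negatives as not detected under the conditions tried.

The evidence comes from few strains, with carrier needs seen in actinobacteria on cholesterol or testosterone. It shows no such need for cholate or for proteobacteria on testosterone, and no carrier replaces an absent enzyme. Your retests will show how much delivery matters in your collection.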